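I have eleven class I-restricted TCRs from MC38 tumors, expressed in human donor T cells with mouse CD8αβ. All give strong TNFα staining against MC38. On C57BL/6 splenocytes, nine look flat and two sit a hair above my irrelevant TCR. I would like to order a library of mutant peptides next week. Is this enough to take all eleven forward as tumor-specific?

Not yet, and that includes the nine flat ones. TNFα can work beautifully on tumor and still barely register recognition of normal cells that CD107a shows clearly. The likely explanation is that sparse antigen triggers degranulation more easily than cytokine synthesis. The evidence is limited, so nobody can give you a miss rate.

Rerun all eleven this way.

1. Plate them and several irrelevant TCRs with medium, MC38, and dye-labeled fresh and cultured splenocytes.
2. Include fluorescent anti-human CD107a immediately, because the marker surfaces only briefly. Add monensin and brefeldin A after an hour.
3. At hour five, stain and measure CD107a and TNFα in live, dye-negative cells expressing the introduced TCR and coreceptor.
4. For each marker, subtract whichever is higher, that TCR in medium or the irrelevant TCRs on the same targets. Flag anything repeatedly more than three negative-control standard deviations above it. CD107a by itself counts.

Check weak positives with MHC class I blockade. To see each readout's detection limit, titrate a known peptide onto splenocytes with its matching TCR.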